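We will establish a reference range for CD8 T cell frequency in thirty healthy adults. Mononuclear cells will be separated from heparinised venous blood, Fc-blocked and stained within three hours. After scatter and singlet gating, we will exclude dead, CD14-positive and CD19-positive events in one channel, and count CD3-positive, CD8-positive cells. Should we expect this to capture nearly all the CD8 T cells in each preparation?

Comments: Excluding on a lineage marker is risky wherever the wanted cells share it, because they vanish under another name. This can happen in liver, where strongly cytokine-producing CD8 T cells acquire CD14. Reports of their frequency vary, so anyone studying liver should measure it with CD14 in a separate channel.

That loss requires an appreciable number of CD14-bearing T cells. Your material is freshly stained blood, which contains very few, and there is no culture step in which they could accumulate. Expect the dump to cost little, and proceed as drafted.

1. Block and stain the fresh cells.
2. Gate lymphocytes and singlets.
3. Exclude the combined viability, CD14 and CD19 channel.
4. Report CD8 cells as a proportion of CD3-positive cells.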